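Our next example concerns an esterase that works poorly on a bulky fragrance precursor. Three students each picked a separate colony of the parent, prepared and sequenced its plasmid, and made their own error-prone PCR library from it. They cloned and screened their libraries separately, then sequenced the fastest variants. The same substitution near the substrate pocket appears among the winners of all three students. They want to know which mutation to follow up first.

They should start with the shared substitution. Recurrence can deceive you when winners come from one library, because a minor template variant may have spread through it before any screening. These students, however, began with separate template clones and built their libraries independently, so no single prep or bottleneck links their winners. The repetition is good evidence of benefit, and they need not wait for sequences from unselected clones. They can make the single mutant in the verified parent and compare the two enzymes' rates using fresh cultures.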